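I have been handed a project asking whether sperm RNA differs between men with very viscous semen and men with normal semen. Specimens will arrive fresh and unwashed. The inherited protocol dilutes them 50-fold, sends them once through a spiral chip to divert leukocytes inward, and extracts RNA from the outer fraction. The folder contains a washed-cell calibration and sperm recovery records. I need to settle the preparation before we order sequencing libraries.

The usual approach is to process both groups identically and accept good sperm recovery as proof of cleanup, but recovery says nothing about where the leukocytes went. In viscous specimens, most particles of that size can move into the sperm outlet despite dilution, with no change in sperm focusing. My controls would be cleaned while my cases stayed contaminated. Since a leukocyte contains far more RNA than a sperm, I could mistake that for a biological difference.

Lingering gel may be displacing large cells from the inner wall, although that is only a hypothesis. I need to allow one or two passes just to condition the fluid, followed by others to purify it.

First, I will log each liquefied specimen's thread as low (up to 2 cm), intermediate (2-4 cm), or high (above 4 cm). I cannot treat intermediates as safe.

I will keep the 50-fold dilution and the calibrated flow rate. Pilot aliquots will get fluorescent 10-µm beads as mock leukocytes and 6-µm beads as sperm markers. I will begin with four passes, rerunning the outer collection and dropping the inner. Controls should not need conditioning, but I will match their handling.

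After each pass, I need bead counts, sperm counts, and an image showing whether the large beads are back on the inner side. My cumulative carryover will be c1 × c2 × … × cn, with each retained fraction measured separately, since the first will not predict the rest. I will stop at a purity target fixed in advance. Specimens that never refocus will get more dilution or a prewash.

Four halvings take 50 mL to roughly 3 mL, so I must confirm that our dead volume is lower and be wary of adding parallel chips.

Support for all this is limited to surrogate beads, few donors, and one chip design. I will therefore count real leukocytes before extraction. My RNA will also represent sperm unselected for viability or motility.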